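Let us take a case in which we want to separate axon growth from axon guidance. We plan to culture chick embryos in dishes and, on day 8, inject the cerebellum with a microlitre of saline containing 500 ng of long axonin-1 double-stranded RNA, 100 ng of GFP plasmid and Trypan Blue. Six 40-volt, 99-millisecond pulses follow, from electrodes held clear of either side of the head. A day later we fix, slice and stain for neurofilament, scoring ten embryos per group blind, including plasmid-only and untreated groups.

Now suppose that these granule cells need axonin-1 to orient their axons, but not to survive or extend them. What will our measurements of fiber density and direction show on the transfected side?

Your readout depends on which axons grow after the knockdown begins. Around day 8, granule cells in the external granular layer are starting to extend processes, and more join them over the next day. Long double-stranded RNA can lower the message within hours, so newly differentiating cells should grow axons with little axonin-1. Existing protein, earlier axons and untransfected cells will dilute the effect, but they should leave a mixed pattern without erasing it.

The other concern is that the needle, pulses or RNA could kill cells or disturb the layers, making a guidance defect look like failed growth. That would require damage across much of the scored region. With the electrodes clear of the head, contact burns are unlikely, needle damage should be local, and your plasmid-only embryos receive the same injection and pulses. They don't control for the RNA itself, but early chick neural tissue generally tolerates long double-stranded RNA without the widespread shutdown seen in many mammalian cells. An unrelated RNA of similar length would close that gap, though I wouldn't expect it to reveal substantial fiber loss.

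Under your supposition, the transfected side should show roughly normal overall fiber density with disturbed direction. Neurofilament-positive axons will still be present, but in GFP-rich regions more will leave the orderly course parallel to the pial surface, wandering or heading towards it, so the spread of angles will widen. Normal fibers will remain among them, and the plasmid-only and untreated embryos should retain their parallel arrangement. Keep the section plane matched and measure density across the external granular and developing molecular layers together, because misrouted fibers can thin the usual band without any loss of axons. Preserved fiber abundance with altered orientation is the result that separates guidance from growth.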